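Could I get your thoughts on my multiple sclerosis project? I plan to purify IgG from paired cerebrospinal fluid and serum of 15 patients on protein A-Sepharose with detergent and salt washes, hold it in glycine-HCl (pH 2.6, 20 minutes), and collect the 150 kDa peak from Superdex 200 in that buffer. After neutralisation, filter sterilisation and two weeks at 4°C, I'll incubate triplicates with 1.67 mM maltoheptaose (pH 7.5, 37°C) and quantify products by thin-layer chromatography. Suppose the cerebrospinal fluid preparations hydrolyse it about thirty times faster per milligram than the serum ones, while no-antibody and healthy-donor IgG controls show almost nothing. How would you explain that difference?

Ordinary amylase is the first alternative to consider, because it is so efficient that a trace could mimic a catalytic antibody, and cerebrospinal fluid supplies little IgG to dilute any contaminant. However, it would have to survive protein A washing and then pH 2.6, which dissociates immune complexes and largely inactivates human amylase. Gel filtration in the same acid prevents reassociation and separates a 56–60 kDa enzyme from IgG. Healthy-donor material also starts with amylase, yet ends almost inactive. Carryover sufficient to explain a thirtyfold difference is therefore unlikely.

Microbial enzymes arising during storage are also improbable, given filtration, refrigeration and the quiet controls.

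The likeliest explanation is that the two compartments contain different antibody populations. In multiple sclerosis, B-cell clones within the central nervous system secrete oligoclonal IgG into a fluid containing little other antibody. Any catalytic clones can thus form a substantial share there, whereas in serum they are diluted by a roughly hundredfold or greater concentration of unrelated IgG. Provided rates come from the linear range, the result supports intrathecal enrichment of maltoheptaose-hydrolysing IgG. It does not distinguish more catalytic molecules from faster ones, or establish a role in disease.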